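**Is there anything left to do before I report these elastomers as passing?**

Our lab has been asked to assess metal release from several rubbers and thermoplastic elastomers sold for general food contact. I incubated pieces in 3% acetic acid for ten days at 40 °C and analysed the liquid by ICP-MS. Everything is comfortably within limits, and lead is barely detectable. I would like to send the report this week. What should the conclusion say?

**Best answer**

For now, it should say that they pass for acidic, aqueous foods and that dairy and alcoholic uses are untested.

Although we expect acid to dissolve metals best, the harsher liquid for an elastomer depends on the element and the formulation. Lead can be over a hundredfold higher in 50% ethanol, and nickel can also rise sharply, so a barely detectable level can become a failure.

Soak fresh replicates of every material in 50% ethanol at 2 mL per cm² for the full ten days at 40 °C, alongside ethanol blanks. Add an internal standard to the extracts, dilute tenfold with 3.5% nitric acid, and sonicate for 90 minutes at 70 °C to drive off the ethanol. Make up the volume and measure.

Then, element by element, compare whichever result is higher with the limit. Acid will usually decide zinc and aluminium, while either liquid may decide lead.

The evidence is too sparse to predict this from polymer type, so check each formulation. Make no claim for oils or stronger alcohol.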